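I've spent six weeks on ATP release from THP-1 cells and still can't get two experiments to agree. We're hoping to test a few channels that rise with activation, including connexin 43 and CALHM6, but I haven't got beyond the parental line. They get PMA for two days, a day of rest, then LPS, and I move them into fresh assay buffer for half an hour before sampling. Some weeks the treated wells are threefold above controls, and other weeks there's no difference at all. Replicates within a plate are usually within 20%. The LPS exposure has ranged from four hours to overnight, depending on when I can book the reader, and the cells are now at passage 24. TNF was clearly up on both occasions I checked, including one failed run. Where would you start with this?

I'd start by fixing the LPS exposure. Four hours and overnight can give quite different levels of both channels and ATP-degrading enzymes. Your tight replicates point to differences between runs, and TNF rising in a failed run says the LPS is working.

On one plate, stagger LPS additions so that 4, 8 and 18 hour treatments finish together, each with a matched control. Repeat on three differentiations, then stick to the best time. To free yourself from reader bookings, spin the supernatants cold and freeze them at −80°C alongside standards.

If a fixed time still varies, look at the collection. Changing buffer releases a burst of ATP, and a sample at 30 minutes reflects whatever has escaped breakdown. Change it gently and sample at 5, 15 and 30 minutes, with and without 100 µM ARL 67156. Spike spare wells with 100 nM ATP to measure loss, and check LDH, since your threefold weeks could reflect cell death.

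Culture drift comes third. Passage 24 isn't alarming, but thaw an earlier vial now, keep it below a million cells per mL, and use single-use PMA aliquots. If LPS alone remains unreliable, use it as priming and trigger release with ten minutes in calcium-free buffer, which favours connexin hemichannel opening.

That trigger is likely to miss CALHM6, probably because it stays intracellular until recruited to the surface. For that channel, let ATP accumulate for three hours in normal medium with 50 µg/mL poly(I:C), 100 ng/mL LPS and 1 mM ARL 67156 throughout. Pilot the timing, as these mouse macrophage conditions may not suit THP-1.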